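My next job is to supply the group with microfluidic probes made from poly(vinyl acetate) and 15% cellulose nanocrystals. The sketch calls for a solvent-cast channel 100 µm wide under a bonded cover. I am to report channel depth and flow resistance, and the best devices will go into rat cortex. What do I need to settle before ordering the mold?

A depth reading comes from one moment in a device's life, while flow resistance comes from whatever opening remains after soaking and bonding. If I measured at demolding, plain casting would look best because it gives deeper channels. Yet at 100 µm wide, only a quarter to a half of that depth survives assembly, and pushing fluid through takes over twice the force that a pressed device needs. So I have to heat-press the film on its mold, which keeps the shape intact.

The width needs changing too. At least some pressed 100 µm channels close in rat cortex despite a good air test, so my bench ranking wouldn't protect the animals' infusions. I'll draw 50 µm channels, ending in two angled side outlets so that they catch less debris than a tip opening would.

I'll cast from DMF on PDMS and book the vacuum oven for one week at 60 °C. The dried film stays on the mold, and the two go between PTFE sheets for an hour of pressing at 90 °C. I can't save effort by casting flat sheets and pushing the mold into them, as those conditions produce nothing usable. With no established best pressure, I'll try low settings first and take the lowest whose channels survive sealing.

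After demolding, the channel layer and a pressed cover spend the night in 20 °C water. Then I'll bond them at 50 °C for 15 minutes and section a few for the depth report.

Each remaining probe goes underwater with a 3 mL syringe delivering air at 100 µL/h. I'll accept it if the plunger force stays under 1000 g and only the outlets bubble. Roughly six in ten should qualify.

Could I omit pressing at the narrower width? How much depth unpressed 50 µm channels lose is an open question, but even a good result would justify that shortcut only on the bench. I'm ordering the 50 µm mold and pressing the whole batch.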